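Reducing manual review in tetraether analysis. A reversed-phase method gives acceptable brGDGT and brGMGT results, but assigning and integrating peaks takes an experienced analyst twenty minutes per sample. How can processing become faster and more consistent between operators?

I'd set up a targeted processing method that integrates everything automatically and sends only doubtful peaks to the analyst. Skyline is a good free choice, while your vendor's quantitation software may be easier for single quadrupole data. Around five minutes of review per sample is a reasonable goal.

Build one target list with fixed adducts and extraction windows, starting near 3 ppm for high-resolution data if your mass accuracy allows. Define retention relative to dependable anchors, such as brGDGT-1a and the C46 standard, so that assignments follow drift. Inject a pooled extract containing all your targets at the start and every ten samples to update the windows.

Give most attention to brGMGTs at m/z 1020, 1034 and 1048, which share formulas with brGDGT-1b, 2b and 3b. On C18, brGMGT-1a can form a double peak within a minute after brGDGT-1a, so make its window cover both maxima. Positions vary with the method, so establish each once by MS/MS or normal phase. The brGDGTs give large fragments from losing an alkyl chain, whereas brGMGTs show mainly small losses. Also mark the M+2 isotope peaks of compounds two mass units lighter, which software readily mistakes for targets. That of brGMGT-1a lies only about 9 ppm below brGDGT-1a, hence the narrow mass window.

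Write a one-page guide with screenshots fixing the smoothing, baselines and treatment of shoulders. Always sum isomers that aren't reliably resolved, since splitting them by eye invites operator differences. If an index needs those isomers separately, use normal phase for those samples.

As starting limits, flag retention errors above 0.1 minute after alignment, signal-to-noise below 10, unusual widths or isotope ratios, and internal standard areas more than 30% from the batch median. Review one compound across all samples at a time, which makes a wrong pick obvious.

Before switching, have two analysts independently process 20 to 30 varied samples, including poor ones. Accept the automation if it matches their areas and indices as well as they match each other, then keep checking a random 10% of unflagged samples. Custom R or Python scripts are worthwhile only if the same overlaps keep needing manual correction.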